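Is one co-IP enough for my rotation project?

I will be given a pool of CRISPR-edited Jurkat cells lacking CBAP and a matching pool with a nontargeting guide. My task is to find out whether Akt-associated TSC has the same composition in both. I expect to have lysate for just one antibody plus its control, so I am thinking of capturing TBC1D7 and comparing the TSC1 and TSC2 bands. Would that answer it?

A quick TBC1D7 pulldown would have you report that CBAP makes no difference, and that would be wrong. In Jurkat cells, the knockout increases TSC1 in Akt precipitates, while TBC1D7, TSC1 and TSC2 precipitates all stay the same.

Spend your lysate on a pan-Akt antibody and IgG. Measure Akt, TSC2 and TSC1 in the eluates. More TSC1 per TSC2, with the same TSC2 per Akt, shows a change in composition, whereas a parallel drop in both subunits shows less binding. Put those two ratios from the Akt pulldown in your report.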